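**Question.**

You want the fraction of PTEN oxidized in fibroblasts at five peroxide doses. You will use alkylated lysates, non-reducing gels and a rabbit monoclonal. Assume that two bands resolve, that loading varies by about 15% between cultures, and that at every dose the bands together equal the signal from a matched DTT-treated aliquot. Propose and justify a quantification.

**Model answer.** One antibody is reporting on two states of a protein. Such comparisons fail when a modification removes what the detector recognises, because the modified state is then undercounted. After S-nitrosocysteine, for example, PTEN can become poorly detectable, probably through epitope masking, which depresses the apparent oxidized fraction.

Any such loss would leave the summed bands weaker than the fully reduced aliquot. Here they match at every dose, so this pairing of antibody and oxidant accounts for both forms.

The standard within-lane ratio is therefore appropriate. Measure both bands on an unsaturated exposure, subtract background, and calculate oxidized/(oxidized + reduced). Loading differences cancel because both values come from the same lane. Plot the mean and spread of independent cultures against dose.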